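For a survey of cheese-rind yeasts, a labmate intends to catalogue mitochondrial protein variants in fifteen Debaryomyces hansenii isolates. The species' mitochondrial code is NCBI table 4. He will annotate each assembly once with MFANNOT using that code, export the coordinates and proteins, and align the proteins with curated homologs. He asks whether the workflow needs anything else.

The usual approach is to give MFANNOT the organism's code and take both coordinates and proteins from one run. Its weakness appears in budding yeasts annotated with table 3, where the program can select AUA starts and misplace 5′ ends. For those, one compares starts under tables 3 and 4 and, if table 4 restores the conserved AUGs, tries its coordinates with a separate translation.

These isolates use table 4 already. Table 3 never enters the workflow, and the setting that locates the genes also gives the correct amino acids, including leucine at CUN and isoleucine at AUA. Translating separately would simply reproduce the exported proteins.

His planned alignments provide the ordinary quality control that any automatic annotation needs. He should use them to inspect the starts and spot truncated genes or large extensions from intron miscalls or readthrough, correcting those before he counts variants.

The plan is sound, and he should proceed with one table 4 run per isolate.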